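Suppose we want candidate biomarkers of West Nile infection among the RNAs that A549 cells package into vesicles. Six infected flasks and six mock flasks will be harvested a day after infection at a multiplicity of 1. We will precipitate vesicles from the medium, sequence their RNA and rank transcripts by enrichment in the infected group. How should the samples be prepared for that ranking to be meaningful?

Begin with what the sequencer receives. RNA in the pellet equals vesicle RNA plus whatever other RNA precipitates, and infected medium contributes viral RNA. Mocks contribute none, so viral sequences can top the ranking whether or not vesicles carried them.

The viral contribution must therefore be removed beforehand. Heating abolishes detectable infectivity, but plaques measure the ability to infect, and traces of RNA outlast that ability. Those traces are accessible to RNase during heating. It follows that enzyme and heat should be applied together. For at least one West Nile strain in A549 medium, this leaves no pellet viral RNA detectable by endpoint RT-PCR.

Accordingly, add 1 U/mL RNase A to clarified medium, heat at 56°C for 30 minutes, spin at 3,000 × g for 15 minutes at 4°C, and precipitate the supernatant with ExoQuick-TC. Verify inactivation by plaque assay before easing containment.

The remaining host signal equals the original cargo multiplied by an unknown surviving fraction, so absence from the list cannot exclude a candidate. Treat all twelve flasks' media alike, and rank transcripts only from preparations negative for viral RNA.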